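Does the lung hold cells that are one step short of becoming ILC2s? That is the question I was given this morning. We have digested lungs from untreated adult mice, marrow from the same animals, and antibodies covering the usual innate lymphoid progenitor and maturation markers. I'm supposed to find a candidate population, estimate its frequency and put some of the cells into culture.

The marrow gives me my starting point. There, IL17RB comes up while α4β7 goes down, and IL18Rα remains until after the cells express ST2. If lung cells behave similarly, insisting on α4β7 or rejecting IL18Rα⁺ cells could make an existing population look absent.

I'll stain both tissues together and gate live Lin⁻ CD127⁺ CD135⁻ singlets across the whole α4β7 range. Within the ST2⁻ IL18Rα⁺ subset, I'll count and sort PD-1⁻ IL17RB⁺ cells. Each tissue gets its own fluorescence-minus-one controls, and I'll put some marrow through the lung digestion to see whether the enzymes strip any marker.

Lung does contain a similar population, but its identity is less certain, so these gates need validating afresh. I'll check an aliquot for absence of T-bet and RORγt, then grow sorted cells for five days on OP9-DL1 with IL-7 at 20 ng/ml and SCF at 50 ng/ml. Mostly CD25⁺ ICOS-high progeny would support the assignment. Even then, I'll call them presumptive late precursors, since bulk culture cannot show that every cell was committed.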